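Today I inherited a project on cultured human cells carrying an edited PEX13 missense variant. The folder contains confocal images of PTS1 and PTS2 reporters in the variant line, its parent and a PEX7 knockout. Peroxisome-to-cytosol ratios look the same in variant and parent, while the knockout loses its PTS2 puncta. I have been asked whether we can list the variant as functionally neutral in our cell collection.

What would I see if this variant stranded PEX7 at peroxisomes? I might see exactly these pictures, since spare and freshly made carrier could keep cargo moving. The knockout tells me nothing about how much is spare.

So I need to make PEX7 scarce. I'll titrate a partial knockdown in the parent, find a low level where PTS2 import still works, and bring the variant to the same level, checked by immunoblot. Tenfold is a starting guess from thin yeast evidence, and I can't assume that human cells tolerate it.

Then I'll measure both reporters in both lines, with and without knockdown. If only PTS2 falls behind the parent, and only after knockdown, the variant impairs import when carrier is limiting. That could reflect either entry or recycling.

I also want pellet-to-total PEX7 ratios from untreated cells. Extra carrier in the variant's organelle pellet would suggest trapping, especially if it depends on the long PEX5 isoform that brings PEX7 in.

For now, I'll record that no defect was detected at native PEX7 levels and that neutrality is unproven.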